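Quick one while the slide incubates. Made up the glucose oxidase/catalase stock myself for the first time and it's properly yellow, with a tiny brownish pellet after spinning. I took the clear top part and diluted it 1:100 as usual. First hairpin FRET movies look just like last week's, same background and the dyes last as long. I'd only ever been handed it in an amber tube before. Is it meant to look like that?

Yes, it's meant to look like that. Glucose oxidase carries a flavin cofactor, FAD, which makes the concentrated stock yellow, and the amber tube was simply hiding it. Catalase contains heme, so a tiny brownish pellet is usually a little undissolved catalase or aggregated protein. Spinning and taking the clear top part is the standard procedure, and unchanged background and dye lifetimes show that it's working.

Keep the stock at 4 °C, where it's usually good for a couple of weeks, and add it to the glucose buffer just before imaging, since the reaction gradually acidifies buffer exposed to air. Make a fresh batch when the dyes start bleaching sooner. Carry on with your slide.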